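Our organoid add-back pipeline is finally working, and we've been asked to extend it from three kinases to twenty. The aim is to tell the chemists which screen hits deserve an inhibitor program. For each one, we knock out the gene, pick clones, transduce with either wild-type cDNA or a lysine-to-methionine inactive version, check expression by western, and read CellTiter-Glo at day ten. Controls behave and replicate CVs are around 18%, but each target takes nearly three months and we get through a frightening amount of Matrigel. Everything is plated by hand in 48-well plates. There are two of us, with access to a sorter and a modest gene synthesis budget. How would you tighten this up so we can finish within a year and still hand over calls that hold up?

I'd stop picking clones, miniaturize the assay, and run targets in overlapping batches. Spend some of the savings on confirming that catalysis matters, because a lysine mutant can fail through misfolding or lost binding and falsely nominate an inhibitor target.

- Use the first two months to triage all twenty as knockout pools, with two or three guides each, delivered as Cas9 RNPs or into a stable Cas9 line. Aim for over 80% editing, include safe-harbor and essential-gene controls, and advance only targets where guides agree.
- Build guide-resistant cDNAs in one lentiviral backbone with a moderate promoter and fluorescent marker. Guides spanning exon-intron junctions can spare existing ORFs, saving your synthesis budget for mutants.
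- Introduce the cDNA before knocking out, so essential targets survive. Sort pools for matched expression and check by western that it is near endogenous.
- Move to 96-well plates with 5 to 10 µl domes, or suspension in 5 to 10% Matrigel on low-attachment plates. Start around 1,000 cells per well, use a repeating pipette, and fill the edge wells with PBS. Validate this on your three finished kinases first.
- Run four to six wells per condition in three independent experiments. An 18% CV is adequate for large effects, though partial rescues will need more repeats.

For every apparent kinase-dependent hit, add two inactive mutants at the catalytic Asp, such as Asn and His, and check a substrate phosphosite where one is known. Even a folded Asn mutant can bind ATP poorly and lose noncatalytic functions, so it could fail for the same reason as the lysine mutant. This may not hold for every kinase, so have the chemists measure ATP affinity for your finalists, and give most weight to the mutant closest to wild type. Before recommending chemistry, inhibit the intact protein with two unrelated selective compounds or, if none exist, an analog-sensitive allele that you've shown still rescues.

Set the calls in advance. Recommend an inhibitor when wild type rescues, all mutants fail and chemical inhibition agrees. Rescue by any verified inactive mutant points toward a degrader, while failed wild-type rescue or conflicting evidence stays unresolved.

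Batches of five, started every six weeks, should leave about three months for confirmation. Reserve cloning for targets where unedited cells overtake the pool.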